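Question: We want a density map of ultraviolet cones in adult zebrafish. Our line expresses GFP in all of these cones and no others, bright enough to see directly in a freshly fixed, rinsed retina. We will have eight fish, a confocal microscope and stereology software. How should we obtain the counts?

Best answer: Counting labelled cells assumes that preparation leaves them in place, and harsh handling can carry off delicate material unnoticed. Filtering concentrated baculovirus, a laboratory delivery vehicle, cuts its protein delivery, probably by tearing its loose envelope. In fish retinas, wholemount hybridization apparently strips cones, so it is used to identify them while an unhybridized retina supplies densities.

That loss requires the hybridization processing, with its digestion and hot washes. Your cones make their own label, so they undergo none of it.

Just count the fluorescent cells. Mount each retina photoreceptor side up, sample about 200 systematic random sites, divide each count by the frame area, and smooth the densities into a map.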